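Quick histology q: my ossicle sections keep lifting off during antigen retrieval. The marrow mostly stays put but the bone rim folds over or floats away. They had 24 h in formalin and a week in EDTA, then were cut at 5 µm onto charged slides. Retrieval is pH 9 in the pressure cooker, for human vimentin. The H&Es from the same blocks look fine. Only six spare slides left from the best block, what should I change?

The pressure cooker at pH 9 is the likeliest culprit, because hot alkali makes bone collagen shrink and lift. Vimentin usually stains with much gentler retrieval.

1. Drain the slides thoroughly and bake them at 60°C for two hours, or overnight if they have lifted badly, before dewaxing. Trapped water weakens adhesion.
2. Retrieve in pH 6 citrate in a covered jar at 60 to 65°C overnight. For a same-day run, try 80°C for about an hour.
3. Let the slides cool in the buffer, then wash gently without squirting the tissue.

Try this on a lesser block first, comparing overnight citrate, overnight pH 9 and no retrieval. Include a known human positive and mouse-only tissue to check signal and species specificity. Take the gentlest condition that stains well to one of your six slides before committing the rest.

If the rim still lifts, cut fresh sections at 3 to 4 µm onto a stronger adhesive slide, using clean water without bath additives. Residual mineral is less likely given the good H&Es, but if the block cuts grittily, soak its face in EDTA for a few hours first. For the existing spares, the fallback is a short enzyme digestion, again tested elsewhere, since it can damage the vimentin epitope.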